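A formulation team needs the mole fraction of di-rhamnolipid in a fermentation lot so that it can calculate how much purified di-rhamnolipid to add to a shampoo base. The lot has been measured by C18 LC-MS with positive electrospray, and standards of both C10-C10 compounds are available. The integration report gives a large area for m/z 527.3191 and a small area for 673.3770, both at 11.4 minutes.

The shared retention time is the telling detail, because a real di-rhamnolipid normally leaves C18 before its mono-rhamnolipid partner.

Ions made during electrospray follow their precursor's peak. Rhamnose can be lost there and apparently gained too, so the heavy ion's total area equals real di-rhamnolipid signal plus signal generated from mono-rhamnolipid. Both terms have the same exact mass, but only the first belongs in the blending calculation.

To separate them, run both standards, confirm that they resolve, and overlay the lot's traces. If 11.4 minutes matches the mono-rhamnolipid standard and the shapes coincide, exclude that heavy signal as a probable artifact. Calling it the parent would misassign the main component. Addition rests on limited evidence and has no known correction factor, so check whether similarly concentrated pure mono-rhamnolipid reproduces it.

Now integrate each ion only at its own standard's retention time and convert the areas to molar concentrations, M and D, using separate calibrations. The fraction for this pair is D/(M + D). Without a separate di-rhamnolipid peak, report D as undetected and give it no credit in the recipe.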